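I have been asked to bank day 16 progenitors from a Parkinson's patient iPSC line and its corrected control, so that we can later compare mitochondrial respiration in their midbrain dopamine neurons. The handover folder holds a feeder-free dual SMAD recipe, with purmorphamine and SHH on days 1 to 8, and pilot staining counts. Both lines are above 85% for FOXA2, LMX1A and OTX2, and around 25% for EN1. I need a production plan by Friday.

The respiration comparison only answers our question if I bank midbrain cells, and most of these lack EN1. The three high counts do not reassure me, because those markers spread before midbrain identity is complete. CHIR or FGF8 could be off, but so could the day 8 stop. Continuing purmorphamine can lift EN1 substantially while leaving the other percentages where they are. I should settle that before freezing anything.

My base will be Neurobasal with B27, with 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR99021 from day 0. I will titrate CHIR for a modest dip in OTX2 transcripts without GBX2 induction, and drop SB431542 on day 5. Purmorphamine at 2 µM and SHH at 100 ng/mL go in on day 1, as an earlier start can cost LMX1A. FGF8b at 100 ng/mL starts on day 9, and CHIR rises to 7 µM on day 11. SHH, FGF8b and CHIR stay until day 16.

For each line, I will split at least three differentiations between stopping purmorphamine on day 8 and keeping it to day 16. Nothing else will differ, including harvest day. Support for extension is still slim, so I want to see it in both genotypes.

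My deciding number is stained EN1/LMX1A double-positive cells over all nuclei, since qPCR could rise without any more cells turning positive. The winner must be consistent and preserve FOXA2 and OTX2. I also need OTX2 within the EN1 cells, and low GBX2 and KROX20, or I could be banking anterior hindbrain. Any tuning of harvest day or the CHIR boost comes afterwards, one at a time.

Finally, I will mature a sample and confirm that TH-positive neurons keep EN1 and FOXA2. Friday's plan will put the full bank and the respiration assays after that check.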